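Hours after bright light fades, a streptomycin-treated leaf can still hold extra zeaxanthin, a pigment that protects against glare. The antibiotic is meant to halt protein production inside chloroplasts, yet the enzyme that clears the pigment is made outside them. Possibly it responds to stalled repair.

Bafilomycin springs a comparable surprise in animal cells. Given to stop digestion in lysosomes, it can leave proteins stranded earlier, in the Golgi sorting station, probably because that compartment needs the same acid pump. Knowing one thing a drug does, evidently, leaves open what else it changes.

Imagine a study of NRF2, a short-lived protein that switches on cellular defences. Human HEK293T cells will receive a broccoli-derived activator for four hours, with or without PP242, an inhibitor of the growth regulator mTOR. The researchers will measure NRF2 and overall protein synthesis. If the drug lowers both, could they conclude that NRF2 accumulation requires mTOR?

Both observations would come from the same chemical, so their agreement cannot identify its relevant target. Every consequence, intended or otherwise, ends up in the same comparison. Like the leaf's lingering pigment, the missing NRF2 might lie outside the drug's advertised remit, and mTOR would gain a role it had not earned.

In fact, PP242 can block this accumulation in HEK293T cells while starvation and two other mTOR inhibitors, Torin1 and rapamycin, do not. An unidentified target is probably responsible, however neatly NRF2's short life fits the mTOR story. Not every laboratory agrees, so anyone attempting this should compare all four, with and without activator. Torin1 is the crucial comparison, dosed to suppress mTOR's markers, phospho-S6K and phospho-4E-BP1, as strongly as PP242 does. Until then, report only that PP242 prevented accumulation, perhaps independently of mTOR.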